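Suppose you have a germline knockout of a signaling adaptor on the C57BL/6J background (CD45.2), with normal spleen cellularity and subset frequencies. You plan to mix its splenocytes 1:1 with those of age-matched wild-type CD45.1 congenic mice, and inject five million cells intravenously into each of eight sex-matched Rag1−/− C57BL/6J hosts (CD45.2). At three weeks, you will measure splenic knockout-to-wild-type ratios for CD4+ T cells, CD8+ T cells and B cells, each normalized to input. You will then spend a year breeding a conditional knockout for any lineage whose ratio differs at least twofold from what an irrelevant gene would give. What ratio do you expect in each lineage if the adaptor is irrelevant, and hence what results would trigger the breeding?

With equal input and normal donor spleens, the natural expectation is a normalized ratio of one in every lineage, which would put your triggers at 0.5 and 2. But suppose you bred on that basis and the conditional knockout had no phenotype. What would have fooled you?

Unequal mixing is covered by the input correction. The hosts share CD45.2 with the knockout, but they make no mature T or B cells, so proper lineage gates exclude them. Host NK cells have little reason to reject either MHC-matched donor, and eight recipients should smooth out much of the clonal luck.

The likelier culprit is that your donors differ in more than the adaptor. Conventional CD45.1 mice carry a different allele of a phosphatase that tunes antigen receptor signaling, along with linked DNA from another strain. You are also mixing mature T cells that were never made tolerant to the other donor. Any resulting bias would repeat in all eight hosts and look convincing.

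Could it reach twofold? For B cells, which divide relatively little here, I doubt it. CD4 expansion is driven heavily by microbial antigens, so I expect scatter more than consistent skew. CD8 cells are the strongest concern, because they expand extensively on self-peptide and cytokines and respond to minor antigens. A 15% advantage per division becomes twofold in five divisions.

I therefore expect about one for B and CD4 cells, but would not assume one for CD8 cells. My tentative guess is that the CD45.1 cells win, giving around 0.5, since only they could see the host's CD45.2 as foreign and gain extra stimulation.

Add one concurrent group receiving wild-type CD45.2 littermate splenocytes mixed with the same CD45.1 preparation. Breed only where the knockout group's geometric mean ratio is at least double or at most half that control's, with a difference clear of the scatter. If the CD8 control gives 0.5, your triggers become 0.25 and 1. I am unsure of the bias's size and direction, but confident it warrants this control.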